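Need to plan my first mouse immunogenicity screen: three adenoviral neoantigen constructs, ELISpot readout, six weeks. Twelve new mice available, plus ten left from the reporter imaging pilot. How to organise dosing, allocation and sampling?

Run the comparison in the twelve new mice, four per construct, with one dose and spleens taken at day 14. Keep the ten pilot mice out of it until you have checked their records. If the reporter was delivered by adenovirus, their anti-vector immunity could make a good construct look poor, since even one Ad5 exposure can weaken CD8 responses to a later Ad5 vaccine. The effect varies between labs and may differ for other serotypes, so check it against naive mice given the same construct before relying on exposed animals. Even if they had no vector, tumours or other treatment, use them only if strain, sex and age are comparable. In that case, spread them evenly to give six per construct and four empty-vector controls, or two controls if you use two mice for practice.

Use week one for acclimatisation and a practice ELISpot on two pilot mice, which are also useful for learning injections if your protocol allows reuse. Order peptides now, as they are the likeliest delay, and confirm that the strain matches the MHC used for epitope prediction. In week two, give 10^9 to 10^10 particles intramuscularly in 50 µl, with the same dose for every construct, and compare infectious titres so that a weak prep doesn't decide the ranking. Randomise so that each cage contains all three constructs. I would skip a boost, since the same vector boosts poorly and one dose is usually enough to screen.

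Harvest in week four and test each spleen separately and fresh. Plate 250,000 cells per well in triplicate, adding a 50,000-cell set in case responses are too dense to count. Stimulate for 18 to 20 hours with peptides at about 2 µg/ml each, alongside matched DMSO and ConA controls, and spread the groups across plates. If the constructs carry different neoantigens, each group serves as a negative control for the others' peptides. If they share them, use three mice per construct and three on empty vector. Include a hexon peptide pool to distinguish a failed injection from a silent insert.

Report background-subtracted spots per million for each mouse, expecting to resolve only large differences. Freeze spare splenocytes, and use the last two weeks to test hits against individual mutant and wild-type peptides.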